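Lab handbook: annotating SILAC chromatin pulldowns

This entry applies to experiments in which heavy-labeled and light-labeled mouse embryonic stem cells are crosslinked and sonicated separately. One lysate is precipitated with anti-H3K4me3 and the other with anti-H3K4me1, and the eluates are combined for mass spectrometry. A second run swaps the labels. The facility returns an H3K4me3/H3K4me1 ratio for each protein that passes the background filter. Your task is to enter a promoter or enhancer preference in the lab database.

1. Provisionally enter promoter for ratios above one and enhancer for ratios below one, because the marks usually distinguish these elements.
2. Flag all PRC1 and PRC2 subunits as unreliable, whatever their ratios. Pulldowns sample everything a protein occupies, and Polycomb spreads around repressed promoters where both marks are low. Expect near ties, with PRC2 falsely favoring enhancers.
3. Keep the flag when label swaps agree, because both sample the same chromatin.
4. Inspect ChIP-seq across whole domains and their flanks, because evidence across protocols is thin.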